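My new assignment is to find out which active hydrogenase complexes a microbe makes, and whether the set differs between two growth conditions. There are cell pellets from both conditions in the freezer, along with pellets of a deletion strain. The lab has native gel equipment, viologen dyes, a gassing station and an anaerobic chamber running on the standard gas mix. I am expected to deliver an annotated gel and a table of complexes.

It would be easiest to leave the gel in a dish of dye in the chamber. But that atmosphere keeps only 3–4% hydrogen over the buffer, and hydrogen is my substrate. Multiplying 0.8 mM by the partial pressure in atmospheres gives me about 30 µM, some thirty times below what pure gas delivers. Oxidized [NiFe] enzymes also use hydrogen to recover activity. Some forms cope with so little and others do not, so I could miss a dominant complex entirely, or mistake poor staining for failed assembly. The staining gas is my most important decision.

First, I will run two identical Blue Native gels, cold and oxygen-free, with both conditions and the deletion strain. If the enzyme is scarce, each lane needs the same load of around 200–400 µg of crude protein.

Second, while still in the chamber, I will close one gel in a gas-tight container of anoxic buffer with 1 mM benzyl viologen. I can add tetrazolium chloride if I want lasting bands.

Third, I will take it to the safely vented station, flush it with 100% H2 and keep it that way, photographing through the wall until bands stop appearing. My table comes from this gel.

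Fourth, the other gel will get identical dye and time under chamber gas, simply to show which forms require plentiful hydrogen.

Fifth, I will label all bands missing from the deletion lane by apparent mass and send them for mass spectrometry, faint ones included. I will match masses to sums of subunits, with repeats allowed. Sharing a slice does not prove that subunits share a complex, and small ones may go undetected.

Finally, if one condition lacks a band, I will slice the lanes and see whether the subunits really moved.

The evidence behind this is qualitative and from a single enzyme, so my duplicate is a real test. I should also note that electrophoresis may create subcomplexes, and that physiological activity must be examined at lower pressures.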